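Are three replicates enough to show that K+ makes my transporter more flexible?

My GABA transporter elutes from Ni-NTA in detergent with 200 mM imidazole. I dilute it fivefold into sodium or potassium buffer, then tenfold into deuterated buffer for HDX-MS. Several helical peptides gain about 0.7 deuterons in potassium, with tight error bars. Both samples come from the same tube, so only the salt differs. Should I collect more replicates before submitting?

Accepted answer: Spend the instrument time on imidazole controls. Your protein equilibrates in 40 mM and labels in 4 mM. Using one tube matches the dose, but the sodium and potassium states may respond differently to it. More replicates would only measure that bias more precisely.

The related serotonin transporter illustrates the risk. Imidazole leaves its Na+ state largely alone yet increases uptake in its K+ state, including in TM10 and TM12 with the C-terminal helix. A sodium-only control would therefore look reassuring and miss the problem. This knowledge rests on one protein in detergent, so check yours directly.

Dialyze into each salt with unchanged detergent and lipids, and make sure the protein still binds ligand. Then run four conditions: Na+, K+, and each with imidazole added back at your carryover levels and the same pH. Calculate K+ minus Na+ uptake with and without the additive.

If your 0.7 deuterons disappear on removal and return on add-back, they depend on imidazole. Whatever remains above replicate error in the clean samples is yours to attribute to the ion swap.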